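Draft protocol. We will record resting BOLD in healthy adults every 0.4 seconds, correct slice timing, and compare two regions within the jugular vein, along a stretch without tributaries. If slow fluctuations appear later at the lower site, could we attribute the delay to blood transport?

Comments. Inferring travel from timing can mislead when sites react at different rates. Cortical lags probably reflect local hemodynamic responses more than transit, since synchronous triggers can mimic them. Network signals carry them too, defeating global regression. Evidence varies between labs, so check this in any cortical extension.

That mechanism needs separate vascular beds generating their own responses. Your sites sample the same draining blood in succession, and transport does add delay in veins. The usual reading stands.

1. Filter both signals to 0.01–0.1 Hz and upsample to about 0.2 seconds.
2. Find the peak cross-correlation within ±6 seconds, applying your normal significance threshold.
3. Report a consistent downstream lag as venous transport delay.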